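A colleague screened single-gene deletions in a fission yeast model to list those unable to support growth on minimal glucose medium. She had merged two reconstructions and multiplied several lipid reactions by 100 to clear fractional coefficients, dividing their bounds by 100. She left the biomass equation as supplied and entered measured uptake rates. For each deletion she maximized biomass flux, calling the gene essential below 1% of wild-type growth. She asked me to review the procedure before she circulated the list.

The procedure is sound, and she can go ahead with it.

Rewritten coefficients matter when an objective adds up fluxes from different reactions, as in minimizing total flux or the absolute or squared distance from wild-type fluxes. A reaction multiplied by 100 carries one hundredth of its former flux, so it counts for less in the sum. The solver may then prefer another route and even reverse a lethality call. A distance of that kind should be measured in metabolite turnover, meaning each metabolite's total production, because the factor cancels there.

Her objective, however, is biomass flux alone. This is ordinary flux balance analysis. Since she adjusted the bounds along with the coefficients, every steady state available before the edit has an exact counterpart afterward with the same growth. The maximum cannot move, and a turnover objective would have nothing to correct.

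The final run should follow the usual steps:

1. Apply the medium's uptake limits and the other flux bounds, and require Sv = 0, where S is the stoichiometric matrix and v contains the fluxes.
2. Maximize biomass flux in the intact model, and confirm that the result is reasonable for this medium.
3. For each gene, use the gene-reaction rules to identify the reactions lost, allowing for isoenzymes and complexes. Set both bounds of those reactions to zero.
4. Maximize biomass again and record the solver status, so that a numerical failure is not mistaken for death.
5. Divide by wild-type growth, apply her 1% cutoff, and restore the bounds before moving to the next gene.

The list should state the medium and cutoff. It describes what the network can support at best, so a gene predicted to be dispensable may still be needed by real cells. With that customary description attached, it is ready to circulate.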